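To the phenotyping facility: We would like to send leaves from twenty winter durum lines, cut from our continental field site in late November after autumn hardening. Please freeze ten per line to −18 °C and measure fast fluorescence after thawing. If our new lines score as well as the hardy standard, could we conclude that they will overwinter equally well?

Thank you for the request. You would be measuring material conditioned in one environment to predict its fate in another. Cells retain adjustments to where they have lately lived, and our standard protocol cannot remove those. Microbiologists meet this with probiotic E. coli, which can die in serum after growth in rich broth yet multiply in it after minimal medium, for unknown reasons.

Autumn weather is your rich broth. Leaves with little experience of frost may hide differences that matter later, so a tie with the standard could lead you to promote a vulnerable line.

In winter bread wheat and triticale, this assay predicts survival better after prolonged natural frost than just after hardening. Durum is less hardy, so autumn hardening may be enough, which a comparison with whole-plant regrowth would settle. Please also send leaves in February, before growth resumes, if undamaged ones remain. We will test whether reaction-centre density, trapping and electron transport all correlate negatively with dissipation across your lines, on a cross-section basis. If they do, a tie becomes provisional evidence of similar hardiness. If not, we will ask for a later sample.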